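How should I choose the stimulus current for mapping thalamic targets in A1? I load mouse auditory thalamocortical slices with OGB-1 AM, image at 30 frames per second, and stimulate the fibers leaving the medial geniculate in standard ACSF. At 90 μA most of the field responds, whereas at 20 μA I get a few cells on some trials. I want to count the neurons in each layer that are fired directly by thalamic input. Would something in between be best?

Probably no current will do the job in standard ACSF. Your crowded field suggests UP states, recurrent bursts whose spikes look just like direct ones at imaging speeds. These often take less current than short-latency spiking, probably because a few excitable deep cells can start them. Going beneath their threshold therefore leaves you with a few erratic cells and a serious undercount. Change the bath instead.

Find the biggest early field response in layer 4 and image there. Move the recording electrode to layer 5 and filter at 0.5–3 kHz, where UP states show up as prolonged multiunit firing. Turn up a four-pulse, 40 Hz train until it triggers them trial after trial, and save a reference movie. You will usually land at 50–100 μA, but set this for each slice.

Now wash in ACSF with about 4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out phosphate and sulfate. Using 40 μM APV is another option. **At the same current, the UP states must disappear while the early field potential stays the same.** If they survive, come down a little and check both baths again.

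Make your map in the new bath from an average of at least nine trials free of UP states. Score a cell when its ΔF/F over about 130 ms exceeds three baseline standard deviations. You should get far fewer cells, especially in layers 2/3. Then wash out and make sure the original response recovers.

Patch a few responders to see whether they are monosynaptic (latency under 10 ms, jitter under 1 ms), and use cell-attached recordings to learn how many spikes imaging misses. End with CNQX plus APV to catch antidromic cells. Bear in mind that either suppressing bath can hide real targets.

The threshold ordering hasn't been widely tested, so do your own intensity series. If you see reliable, pulse-locked spikes well below burst threshold, standard ACSF may be fine.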